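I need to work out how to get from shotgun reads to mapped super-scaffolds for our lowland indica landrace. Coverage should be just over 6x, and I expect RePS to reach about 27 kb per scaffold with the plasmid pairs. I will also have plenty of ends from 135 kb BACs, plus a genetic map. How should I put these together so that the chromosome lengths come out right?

My BAC pairs will come from opposite ends of inserts five scaffolds long, so each will leap over several neighbors. Feeding them straight to RePS can nearly double a rice assembly's span, probably through interleaved chains that count each other as gaps. Having plenty of ends won't protect me.

I need shorter links first, and an existing japonica draft can supply them without more sequencing, even if it is fragmented. I'll align to it, confirm collinearity, and join scaffolds that unique anchors put side by side, insisting on at least two pieces of evidence. I'll borrow order, orientation and approximate gaps, but every base must remain ours. Those gaps belong to japonica, so they stay out of my genome size estimate.

Afterward I'll check marker order and compare the full gapped span with flow cytometry. I would skip bridging only if a BAC-only run showed normal span, most sequence placed and consistent local order. My working order will be plasmids, japonica links, BAC pairs and then the map.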